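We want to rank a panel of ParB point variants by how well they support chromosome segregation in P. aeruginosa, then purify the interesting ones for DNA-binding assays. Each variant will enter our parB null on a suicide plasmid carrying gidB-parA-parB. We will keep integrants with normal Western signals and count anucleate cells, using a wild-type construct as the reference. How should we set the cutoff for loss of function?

Establish a working reference before choosing a cutoff. Even a wild-type integrant can remain defective in segregation and motility while showing apparently normal ParA and ParB levels. Harmless variants could therefore look inactive. Dosage or timing may be responsible, but the cause is unknown. Make the comparison at a fully restored native locus.

1. Put the wild-type sequence and each variant in an allelic exchange vector carrying sacB, with homology on both sides of the null lesion.

2. Isolate integrants, then select second crossovers on sucrose. Confirm by PCR and sequencing that the intended allele remains and that the backbone, duplication and null allele have gone.

3. Test the wild-type revertant first, beside the parent, null and unresolved integrant. Its recovery shows that the original defect maps to this region. If it remains defective, investigate secondary mutations before ranking anything.

4. Match medium and growth phase throughout. Either minimal medium or stationary phase can roughly double a mutant's anucleate fraction, which could scramble your ranking.

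5. Count about 1,000 cells to detect a null-like defect of a few percent, and at least 5,000 before calling an allele fully functional. With zero events in N cells, the 95% upper bound is about 3/N, or 0.06% for 5,000. Judge variants against the revertant and null, allowing for counting uncertainty.

6. Measure swimming and swarming individually, since better growth does not demonstrate rescue.

7. Blot for both proteins and use immunofluorescence to look for the usual two to four symmetrical ParB foci. A null also loses ParA, so include a partial deletion retaining ParB's first 90 residues, which can preserve ParA while remaining defective. Effects on neighboring genes still need consideration.

The evidence against integrants is unquantified and limited to one null allele in one background. Step 3 will tell you how yours behaves before you commit to the whole panel.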